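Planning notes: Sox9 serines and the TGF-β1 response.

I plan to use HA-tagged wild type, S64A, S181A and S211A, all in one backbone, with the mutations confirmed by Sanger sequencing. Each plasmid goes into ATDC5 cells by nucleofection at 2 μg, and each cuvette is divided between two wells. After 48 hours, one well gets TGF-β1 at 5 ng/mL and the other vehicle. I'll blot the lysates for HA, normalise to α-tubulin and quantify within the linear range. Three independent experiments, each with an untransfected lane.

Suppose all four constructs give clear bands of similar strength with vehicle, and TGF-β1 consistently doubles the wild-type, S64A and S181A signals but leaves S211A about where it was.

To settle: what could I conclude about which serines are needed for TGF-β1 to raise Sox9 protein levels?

The first thing to consider is whether S211A could look unresponsive because it was delivered or expressed poorly. That would matter if its band were near the detection limit, or if the treated and vehicle wells came from separate transfections. Here it gives a clear baseline band comparable to the others, and each pair comes from one cuvette. Uneven splitting would have to halve the treated S211A signal in all three experiments and escape tubulin normalisation, which is implausible. Quantifying within the linear range also excludes a doubling hidden by saturation.

TGF-β1 might also stimulate the plasmid's promoter, raising HA signal without acting on Sox9 protein. However, all four constructs share that promoter, so an effect large enough to explain the doubling should have raised S211A as well. It did not.

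You can conclude that serine 211 is needed for TGF-β1 to raise the level of HA-tagged Sox9 in ATDC5 cells under these conditions, while serines 64 and 181 are each individually dispensable. The similar vehicle bands suggest that S211A specifically loses the response, with no gross defect in basal expression. The pattern fits stabilisation through phosphorylation at serine 211, although these blots measure neither phosphorylation nor turnover, and single mutants leave open redundancy between serines 64 and 181. If you want to extend the claim to stability, compare wild type and S211A in a cycloheximide chase with and without TGF-β1.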